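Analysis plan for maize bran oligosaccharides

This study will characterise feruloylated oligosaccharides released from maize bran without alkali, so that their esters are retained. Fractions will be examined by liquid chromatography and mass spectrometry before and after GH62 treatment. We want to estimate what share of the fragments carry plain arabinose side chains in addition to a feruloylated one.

Scoring every unchanged peak as lacking plain arabinose could underestimate that share. In short fragments of alkali-treated grass xylan, single arabinoses on adjoining xyloses withstand at least one GH62 and are released by at least one GH51. Whether esterified fragments follow suit is unknown, and results already differ between research groups. We will therefore allow for incomplete debranching.

Each fraction will be split three ways and held for 24 h at 21 °C with 2 μM GH62, 2 μM GH51 or buffer. We will apply the same treatments to known fragments with isolated and adjacent arabinoses, and to characterised feruloylated fragments resembling our samples. Each starting peak will be followed, since different substrates can share a product.

Crowding will become our provisional reading of cleavage by GH51 alone only if the references, including the esterified ones, show that distinction. Otherwise, digestion will not be used to infer spacing. Tandem mass spectrometry will locate side chains, with NMR resolving doubtful cases. We will calculate the share from confirmed structures and report the remaining resistant peaks as unassigned.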